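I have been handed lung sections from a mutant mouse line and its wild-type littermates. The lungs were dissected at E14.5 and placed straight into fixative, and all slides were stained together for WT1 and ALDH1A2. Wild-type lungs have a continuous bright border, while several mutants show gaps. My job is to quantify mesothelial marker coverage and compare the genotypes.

Can I use that border as my reference? The case where I could not is E12.5 lung grown for about a week at an air-liquid interface. There, limited evidence indicates that WT1, ALDH1A2 and KDR become unreliable even in controls, while EMCN, ACTA2, TAGLN and POSTN stay useful, and a missing outline should not count as a defect.

These lungs went directly from embryo to fixative, so that concern does not apply. Both antibodies are appropriate mesothelial markers at E14.5, and the wild types look as they should. I will measure coverage in the usual way.

I will code the slides, select comparable section levels and exclude torn or folded edges by a single rule. Using fixed thresholds, I will divide marker-positive surface length by total evaluable surface length. Then I will average sections within each embryo and compare genotypes with the embryo as the unit, accounting for litter. If mutants consistently have lower values, I will report reduced mesothelial marker coverage as a phenotype.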